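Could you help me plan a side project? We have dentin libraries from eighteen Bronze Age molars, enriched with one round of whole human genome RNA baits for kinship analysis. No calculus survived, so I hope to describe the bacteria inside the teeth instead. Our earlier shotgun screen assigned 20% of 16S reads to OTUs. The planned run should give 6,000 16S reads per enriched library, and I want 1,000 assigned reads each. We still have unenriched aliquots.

Your run will probably fall short. The shotgun rate predicts 1,200 assigned reads, but capture can reduce assignment without reducing the 16S proportion. Even calculus that stays below 1% human, with longer human fragments, can lose about half. Dentin tends to lose more.

1. Multiply your forecast by r, the captured assignment rate divided by the shotgun rate. Starting with 0.15–0.3 for dentin, 6,000 × 0.20 × r gives only 180–360 reads.

2. Measure r before booking the run, since that range is thinly supported. Sequence several enriched libraries beside their unenriched aliquots and process them identically.

3. Check duplication. Your target needs roughly three to six times the planned depth, and captured libraries may mostly return more copies of the same molecules.

4. Examine rejected reads for human matches, low complexity, and chimeras.

5. Rarefy according to assigned counts and compare pairs at equal depth. Phylum proportions tend to hold in calculus, but verify this for dentin.

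If the pilot confirms the shortfall, sequence the unenriched aliquots for the bacterial work.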